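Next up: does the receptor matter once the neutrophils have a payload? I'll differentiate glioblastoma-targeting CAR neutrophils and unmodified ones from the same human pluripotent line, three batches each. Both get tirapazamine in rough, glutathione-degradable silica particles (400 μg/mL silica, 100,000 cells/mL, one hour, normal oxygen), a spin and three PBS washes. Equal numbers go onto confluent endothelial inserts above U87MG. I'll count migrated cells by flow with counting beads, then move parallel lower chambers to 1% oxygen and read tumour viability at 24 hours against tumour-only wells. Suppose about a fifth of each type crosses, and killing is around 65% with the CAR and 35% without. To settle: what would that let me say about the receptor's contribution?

Let's start with what reaches the tumour. We add equal numbers and a fifth of each type crosses, so more arrivals can't explain survival falling from 65% to 35%.

Could free particles be responsible? We offer 4 ng of silica per cell, and some may pellet with the cells through the washes. But both arms share that carryover, and confluent endothelium should hold most of it back, so it is unlikely to create a 30-point gap.

Could the CAR cells simply carry more drug? On a rough exponential survival model, we would need about 2.4 times the effective dose. That seems unlikely for cells from one line taking up identical particles that the receptor doesn't target. Extracting drug from an aliquot of washed cells would check it.

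So we could say that the receptor still matters in loaded neutrophils: it adds about 30 percentage points of killing in this assay, with no evident effect on crossing. That is its overall contribution, which could include both direct cytotoxicity and better drug release at the tumour. If we later want to separate those, or claim synergy with tirapazamine, we would need both cell types unloaded and carrying empty particles.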